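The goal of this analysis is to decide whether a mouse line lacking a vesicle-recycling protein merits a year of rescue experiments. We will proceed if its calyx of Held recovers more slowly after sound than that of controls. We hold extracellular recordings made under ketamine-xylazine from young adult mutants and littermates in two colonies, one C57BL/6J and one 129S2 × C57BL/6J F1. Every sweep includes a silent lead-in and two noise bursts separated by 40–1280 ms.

A recovery time constant means little unless the first burst produced a clear drop. Rapid spontaneous firing, typical of the hybrids, probably holds the synapse in a depressed state, so the curve is nearly flat and an exponential fit mostly follows noise. Fitting every cell could thus send the rescue decision either way.

The decision will rest on C57BL/6J neurons firing below 20 Hz during the lead-in. Faster neurons and hybrids will be reported separately. Strength will be the EPSP's maximum rate of rise, normalized to the pre-sound baseline. After confirming depression in the first burst's final 50 ms, we will fit strength at the second burst's onset as 1 − A × exp(−gap/τ), where A is the depth of depression and τ is the recovery time constant.

Before comparing τ, we will confirm that genotypes have similar spontaneous and evoked rates, and that controls give A near 0.4 and τ near 200 ms. Because the strain difference is thinly documented, we will also plot depression against spontaneous rate in both colonies. If too few neurons qualify, we will record more C57BL/6J mice before deciding.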